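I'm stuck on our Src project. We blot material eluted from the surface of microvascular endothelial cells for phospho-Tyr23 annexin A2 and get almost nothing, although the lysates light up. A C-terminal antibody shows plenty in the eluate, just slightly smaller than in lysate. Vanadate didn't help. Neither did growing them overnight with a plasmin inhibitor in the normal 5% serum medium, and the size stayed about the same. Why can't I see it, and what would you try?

Your surface annexin A2 has probably lost its N terminus, taking Tyr23 with it. That explains the smaller band and vanadate's failure. Plasmin and a chymotrypsin-like activity, probably from serum, can leave nearly identical fragments, so blocking one isn't enough.

Grow overnight with fresh 30 µM chymostatin plus 0.66 µM α2-antiplasmin, alongside untreated and single-inhibitor wells, since cell lines may differ. Alternatively, rinse well and use serum-free medium with 0.1% BSA for 4 to 6 hours. Then stimulate Src to bring fresh protein out. Elute briefly with cold EDTA containing broad protease inhibitors and vanadate, and boil immediately. Avoid trypsin throughout.

Blot beside lysate with N-terminal, C-terminal and phospho antibodies. A missing N-terminal signal supports clipping. If it persists, test GM6001 and AEBSF separately for a cell surface protease. Blot the medium too, since plasmin inhibitors can increase annexin release.

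As a fallback, biotinylate the surface shortly after stimulation and pull down with streptavidin to enrich any intact protein, checking that a cytosolic marker is absent.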